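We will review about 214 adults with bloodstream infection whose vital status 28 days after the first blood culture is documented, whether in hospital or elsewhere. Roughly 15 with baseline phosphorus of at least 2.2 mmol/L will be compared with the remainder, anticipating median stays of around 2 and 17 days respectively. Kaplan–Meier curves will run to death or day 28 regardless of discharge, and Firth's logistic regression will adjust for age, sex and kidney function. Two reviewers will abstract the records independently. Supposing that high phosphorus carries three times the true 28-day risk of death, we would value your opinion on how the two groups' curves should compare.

A Kaplan–Meier curve steps down at each death among the patients still being followed. When everyone is followed to death or day 28, it simply shows the proportion alive on each day.

Median stays of 2 and 17 days raise the question of whether discharge could distort the comparison. It could if follow-up ended when patients left hospital, or if the outcome were in-hospital death. Here, discharged patients remain at risk and their deaths are counted wherever they occur, so discharge neither censors nor competes with the outcome.

The high-phosphorus curve should therefore fall below the other, reaching about three times the cumulative mortality by day 28. For example, if 20% of the remainder die, the curves should end near 40% and 80% survival. If the short stays mainly reflect early deaths, much of that gap will open in the first few days. With 15 patients, each death lowers the curve by about 7 percentage points, so expect coarse steps and a wide confidence band around that threefold difference.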